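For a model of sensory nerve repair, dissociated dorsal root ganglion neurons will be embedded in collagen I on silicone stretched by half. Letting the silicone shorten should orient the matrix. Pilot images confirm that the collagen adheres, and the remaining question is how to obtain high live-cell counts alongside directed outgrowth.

Final counts reflect both immediate and delayed death. Set collagen bears load, so shortening probably stresses even rounded neurons, and most can die within three days despite staining live at two hours. Partly liquid collagen can instead flow while its first fibrils turn. Survival therefore depends more on when the silicone shortens than on how far. Release as fibrils emerge, after roughly five minutes at room temperature, and then set the gel at 37 °C. This reasoning extrapolates from hippocampal cells, so verify day 3 counts against unstretched cultures.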